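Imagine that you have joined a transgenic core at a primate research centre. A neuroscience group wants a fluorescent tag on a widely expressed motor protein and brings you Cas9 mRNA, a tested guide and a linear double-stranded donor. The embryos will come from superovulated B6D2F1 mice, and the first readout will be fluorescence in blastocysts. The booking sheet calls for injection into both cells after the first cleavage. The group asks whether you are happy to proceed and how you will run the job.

You should say yes. There is a setting in which that booking would cost you dearly, and it is knock-in in cynomolgus embryos. There you would choose the zygote, because yields fall at two cells and fall further at four. But look at where these embryos come from. They are mice, and in mice late 2-cell injection roughly doubles knock-in relative to zygote injection. The long G2 phase and open chromatin at that stage are plausible reasons.

So first, set your session for 45 to 48 hours after hCG, and select healthy 2-cell embryos.

Second, check that the donor has about 800 bases of homology on each side. Bring it to 100 nanograms per microlitre, with Cas9 mRNA also at 100 and the sgRNA at 50.

Third, give homology-directed repair less competition. Microhomology-mediated end joining depends on Polq, so add CasRx mRNA at 100 nanograms per microlitre and three or four guides against that transcript at 50 each. You can hope for around another doubling, although some loci hardly respond. Do not count on siRNA to lower Polq here. Knocking down Ku70 or Rad52 is unreliable, and suppressing all three genes harms development.

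Fourth, divide the day's embryos between Polq guides and control guides, and inject both blastomeres. Do that with at least three collections, always comparing embryos collected together, because batches differ.

Fifth, find out whether it worked. Quantitative RT-PCR tells you whether the transcript went down. Positive blastocysts divided by injected embryos tells you the yield with losses included. Sequencing across both junctions tells you whether the tag joined the gene correctly.

Finally, tell the group that little is known about the genomic safety of the knockdown, so any line they later establish deserves careful validation. The injection stage on the booking sheet can stay exactly as it is.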